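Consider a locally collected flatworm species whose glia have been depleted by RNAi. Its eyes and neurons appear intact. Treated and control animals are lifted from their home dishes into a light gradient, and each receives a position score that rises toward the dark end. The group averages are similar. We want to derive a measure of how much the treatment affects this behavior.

The usual comparison uses rested animals, so it misses defects that require sustained activity. Write the resting gap, treated minus control, as B. Prolonged stimulation shifts both groups by S and treated animals by an additional D. The gap becomes B + D, because S cancels. Therefore D = (treated after − treated before) − (control after − control before), and negative D indicates an exposed deficit.

To obtain it, assay, shake continuously under direct light, and immediately reassay. Twenty minutes is only a starting point in an untested species, so pilot settings that controls tolerate.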